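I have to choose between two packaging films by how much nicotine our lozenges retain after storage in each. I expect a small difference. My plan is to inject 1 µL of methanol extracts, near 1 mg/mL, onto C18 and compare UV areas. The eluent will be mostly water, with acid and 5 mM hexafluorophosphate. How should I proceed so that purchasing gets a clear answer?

Fix the assay before ranking the films. With only 5 mM salt, even that tiny methanolic injection gives distorted nicotine peaks that differ between runs, which could obscure a small packaging effect.

Raise the hexafluorophosphate to 20 mM in the aqueous component. Dissolving everything in mobile phase or injecting 0.5 µL also works, but more salt preserves your extraction and load. Then overlay repeat injections of your strongest standard, at 1 µL in methanol, checking shape as well as area. When they are well formed and agree, run both films' samples at 20 mM.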